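A number built from several parts can sit still while one part moves a long way. I met this twice in today's reading.

Bacterial growth can be followed by its heat, but the initial rate may make a harmful additive look harmless. That rate combines top speed with apparent affinity for food, and one can rise as the other falls.

Likewise, some antibodies bind a protein carrying either one phosphate or two. A drug that turns the double form into the single can leave the blot unchanged, so the protein seems resistant.

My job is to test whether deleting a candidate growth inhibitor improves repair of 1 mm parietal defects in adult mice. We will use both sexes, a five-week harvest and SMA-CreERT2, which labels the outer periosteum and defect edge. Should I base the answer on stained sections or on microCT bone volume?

Volume is another composite, adding up sites that needn't behave alike. The scan corresponds to the blot, and the growth sites to the protein's forms, although here I expect dilution instead of cancellation. A real gain would shrink, and I might drop a good candidate.

Sections, then. About 60% of new bone forms on the dural surface, facing the brain, where this driver barely acts. I'll confirm the labelling in injured reporters on our tamoxifen schedule, cut through the defect centre, and trace outer, edge and dural new bone separately. Genotype comparisons at the first two sites will be primary, with microCT secondary.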